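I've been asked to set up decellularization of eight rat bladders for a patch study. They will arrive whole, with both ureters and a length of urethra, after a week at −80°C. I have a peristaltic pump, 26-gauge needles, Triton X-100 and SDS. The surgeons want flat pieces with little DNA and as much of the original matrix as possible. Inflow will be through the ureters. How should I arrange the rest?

I have an inlet but haven't chosen an outlet, and between them is something that behaves like a balloon. If leaving is harder than entering, it will inflate and hold a pool of used wash. That probably overstretches the wall, and probably gives whatever I've just extracted a chance to cling to it again.

The urethra is the ready-made outlet, and would create exactly that restriction. I might have hoped that swelling would repay me with better penetration, but filled rat bladders actually keep two to three times more DNA. They also end up thin, with much of their collagen and glycosaminoglycan gone. I'd be giving up what the surgeons asked for to preserve a shape they don't need.

So I'll thaw at room temperature and cut off each apex, letting the fluid fall freely from there. With both ureters on the pump at 3 ml/min, I'll run six hours of 1% Triton, one of deionized water, two of 1% SDS and 24 of water. Any swelling means I clear the hole or trim it larger. I'll check the first scaffold against native tissue, and if it's thin with nuclear material remaining, I'll go back to the outlet before touching the detergent times.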